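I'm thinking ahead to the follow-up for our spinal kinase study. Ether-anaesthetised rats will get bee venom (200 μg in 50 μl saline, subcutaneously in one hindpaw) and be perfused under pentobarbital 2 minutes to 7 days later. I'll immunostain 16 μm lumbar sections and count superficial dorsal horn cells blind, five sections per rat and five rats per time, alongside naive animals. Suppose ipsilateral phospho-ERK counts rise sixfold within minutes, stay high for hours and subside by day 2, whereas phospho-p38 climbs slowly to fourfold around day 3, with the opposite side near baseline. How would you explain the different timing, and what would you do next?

ERK is phosphorylated within minutes of nociceptor input, so its time course fits the venom-driven barrage and its decline. A p38 peak at day 3 better fits a developing microglial response. Could ether or handling explain the early rise? Those would affect both sides, and the opposite side stays near baseline. The needle could contribute briefly, but hardly for hours.

My working explanation is that neuronal ERK helps initiate sensitisation and microglial p38 helps maintain it. Next, I'd double-label each with NeuN, Iba1 and GFAP at the early and late peaks, including saline-injected rats, then test intrathecal MEK and p38 inhibitors against vehicle, early versus late, on paw hypersensitivity.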